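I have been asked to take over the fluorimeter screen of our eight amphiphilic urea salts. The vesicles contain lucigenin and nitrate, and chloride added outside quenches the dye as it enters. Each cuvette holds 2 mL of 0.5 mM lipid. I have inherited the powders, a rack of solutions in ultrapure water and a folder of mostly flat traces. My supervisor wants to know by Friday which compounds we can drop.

Quenching above background needs a compound that both gets into the membrane and passes chloride, so my flat traces describe the preparation as well as the molecule. These salts are likely to self-associate. With an electrode, such compounds can look dead from water yet work from DMSO, and I cannot assume an optical readout escapes that.

I will drop nothing until I have rerun it from neat DMSO at 5 mM. For 10 mol%, I need 0.10 × 0.5 mM × 2 mL / 5 mM, or 20 µL, straight into the stirred cuvette. Weak compounds will get bigger aliquots, because a stronger stock might aggregate differently. I will blank every volume and stop when DMSO itself causes leakage.

How far can I trust this? Support comes from a single family, and labs disagree. Some of those salts perform similarly from 95:5 water/ethanol and DMSO in pH-gradient assays, with no known explanation for the discrepancy. I will run two compounds from all three solvents at equal doses on the same vesicles, and log stock solvent and concentration throughout.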